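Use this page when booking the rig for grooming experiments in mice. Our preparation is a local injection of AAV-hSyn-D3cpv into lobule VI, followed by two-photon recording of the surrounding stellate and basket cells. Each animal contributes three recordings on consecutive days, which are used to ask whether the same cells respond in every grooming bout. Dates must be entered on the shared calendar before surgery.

The signal comes from accumulating indicator, which makes these cells visible by days 3–4. They may deteriorate from about day 6, or day 12 with mannitol, so waiting three weeks risks losing them.

1. Inject 15% mannitol (30 mL/kg, intraperitoneal) 15 minutes before virus to delay damage.
2. Make day 10 the deadline, because animals vary.
3. Subtract the two-day recording span and start by day 8, preferably day 5.
4. Familiarize mice before surgery, since recovery takes three days.
5. Pilot each batch for axon beading, because these dates rest on sparse evidence.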